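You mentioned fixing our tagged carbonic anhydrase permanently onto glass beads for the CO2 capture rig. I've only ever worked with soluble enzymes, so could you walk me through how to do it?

I'd coat the glass with amino groups and attach the enzyme with glutaraldehyde, which works whatever the tag. Try 1 g of beads first, ideally porous ones, and handle the silane and glutaraldehyde in a fume hood.

- Clean the beads in 1 M HCl for an hour, rinse to neutrality and dry.
- Mix with 2% APTES (an aminosilane) in 95% ethanol for an hour, rinse with ethanol and bake at 110 °C for an hour.
- Activate with 2.5% glutaraldehyde in 50 mM phosphate, pH 7, for an hour, then wash thoroughly. An orange tint is normal.
- Add 5 mL of enzyme at 1 mg/mL in phosphate and rotate overnight at 4 °C. Avoid Tris, which competes, and stir bars, which grind beads.
- Quench with 0.1 M Tris, pH 8, wash with 1 M NaCl and store in cold buffer.

Estimate loading from the protein left in the supernatant and washes. Check activity by timing the pH drop in ice-cold buffer after adding CO2-saturated water, against enzyme-free beads.

If your tag binds silica, you can instead adsorb directly onto clean glass and crosslink there. Bare glass has no amines, so the proteins must link to each other, and weak fixing may leave them removable. The dose depends on your enzyme, so try 0.5%, 3% and 10% glutaraldehyde for 1.5 hours at 4 °C, pH 6. Choose the lowest that preserves activity and stops release into 1 M betaine, checking that this strips unfixed beads.

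Before packing the rig, soak some beads in your capture solvent for a week and reassay. Hot alkali attacks glass, so above about pH 9, epoxy polymer beads may last better.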